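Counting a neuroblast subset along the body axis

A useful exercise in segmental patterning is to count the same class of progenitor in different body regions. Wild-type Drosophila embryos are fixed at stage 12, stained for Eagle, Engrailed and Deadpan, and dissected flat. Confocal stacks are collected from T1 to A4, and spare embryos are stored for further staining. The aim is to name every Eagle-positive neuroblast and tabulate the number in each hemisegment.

Expect five Eagle-positive neuroblasts in a thoracic hemisegment and four in an abdominal one. The classical list of NB2-4, NB3-3, NB6-4 and NB7-3 omits a thoracic cell, provisionally called NB3-4. This cell occupies row three, column three, where abdominal NB3-3 lies, while thoracic NB3-3 sits one place further laterally. Naming by position therefore selects the wrong homologue, and Eagle, Engrailed and Runt cannot expose the error.

Stain the spare embryos for Eagle, Engrailed and Msh (Drop). Include Deadpan to distinguish neuroblasts from progeny, but give Msh priority if channels are limited.

First set aside the posterior, Engrailed-positive NB6-4 and NB7-3. Abdominal NB6-4 is a glioblast, so state whether your total includes it. Three cells should remain in the thorax and two in the abdomen. The Msh-negative one is NB3-3, which Ems staining can confirm. Its immediately medial, Msh-positive neighbour in the thorax is NB3-4, which also differs from it in expressing Eyeless. The Msh-positive cell anterolateral to NB3-3 is NB2-4.

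Both sides of T1 to T3 should together yield thirty cells. Where a thoracic hemisegment shows four, search for a missed or merged nucleus, and never discard a fifth without reading its markers. The same embryo's abdomen provides a control, since it should lack an Eagle-positive, Msh-positive neuroblast medial to NB3-3. Take care with other markers too, because the Msh-positive NB2-3 and NB5-7 are also present in the thorax and absent from the abdomen.

These numbers apply to wild-type stage 12 embryos after delamination. Thoracic NB6-4 and NB7-3 die around stages 13 to 15, and gnathal segments, terminal segments and Hox mutants have different arrays. Evidence for the fifth cell is still limited, so establish by hand scoring how often you detect it. Record markers beside names, because other maps use "NB3-4" differently.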